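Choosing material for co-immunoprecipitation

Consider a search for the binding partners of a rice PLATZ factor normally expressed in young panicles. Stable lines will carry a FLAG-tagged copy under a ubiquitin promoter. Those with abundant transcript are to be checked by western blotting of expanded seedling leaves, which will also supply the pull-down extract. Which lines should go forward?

Most workers would keep only lines with a leaf band, and could lose good material. In wheat overexpressing tagged PLATZ1, the proteasome helps keep expanded leaves blank, yet untreated apices and young stems give bands. Those tissues may degrade the protein more slowly or synthesize more of it. Rice could be similar, so blot young panicles beside leaves at equal loading, with wild-type and positive controls. Before rejecting a line, also blot its leaf protoplasts after two and four hours in 50 µM MG132 or DMSO alone. Take forward lines with a specific band in untreated tissue, and immunoprecipitate from that tissue.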